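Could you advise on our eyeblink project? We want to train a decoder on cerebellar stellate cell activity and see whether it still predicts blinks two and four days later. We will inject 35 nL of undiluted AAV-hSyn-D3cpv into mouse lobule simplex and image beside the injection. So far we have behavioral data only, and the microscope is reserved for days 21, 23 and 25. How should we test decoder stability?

These signals come from cells that accumulate indicator rapidly. They are imageable by days 3–4 but may deteriorate around day 6, or day 12 with mannitol. By day 21, your decoder could be reading dying cells.

Finish conditioning before injection, using an earlier headplate surgery. Give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before virus, and count backward from day 10. Fit the decoder on day 5, then test on days 7 and 9. Evidence for these timings is limited, so first check a pilot for beaded axons and cell loss.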